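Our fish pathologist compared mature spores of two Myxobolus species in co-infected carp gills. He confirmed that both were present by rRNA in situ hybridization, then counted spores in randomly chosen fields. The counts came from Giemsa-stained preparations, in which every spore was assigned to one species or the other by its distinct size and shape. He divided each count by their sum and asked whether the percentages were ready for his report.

His calculation is appropriate. Dividing by the sum becomes misleading when each count depends on a separate species probe. An rRNA probe can pass its positive and cross-reactivity controls and still leave parasites unlabelled in co-infected tissue. Those parasites drop out of the denominator, and the better-detected species gains share. Counts obtained that way need to be compared with a genus-wide probe on an adjacent section of each specimen.

Here, however, the numbers came from Giemsa preparations. The same stain revealed both species, and every spore was identified by its form. Hybridization served only to confirm presence, so even a probe that missed many spores would have changed neither count. There is no need to add a genus probe.

He can go ahead with A/(A + B) and B/(A + B), where A and B are the two spore counts, giving the values for each fish with the usual sampling uncertainty. The report should describe them as shares of mature spores in the sampled gill tissue, since that is what he counted.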